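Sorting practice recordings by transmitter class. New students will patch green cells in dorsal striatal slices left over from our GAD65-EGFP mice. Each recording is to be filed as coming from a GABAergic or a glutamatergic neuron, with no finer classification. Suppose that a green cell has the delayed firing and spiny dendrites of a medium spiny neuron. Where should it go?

1. Note the region. Green principal neurons cause misclassification in basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, because principal cells there are excitatory. This cell comes from the striatum, whose principal cells, the medium spiny neurons, are themselves GABAergic.

2. Leave out any extra CaMKII stain. The archive records only transmitter class, so separating this projection neuron from GABAergic interneurons would not change its entry.

3. File the recording as GABAergic in the usual way, since its firing and dendrites already support that label.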